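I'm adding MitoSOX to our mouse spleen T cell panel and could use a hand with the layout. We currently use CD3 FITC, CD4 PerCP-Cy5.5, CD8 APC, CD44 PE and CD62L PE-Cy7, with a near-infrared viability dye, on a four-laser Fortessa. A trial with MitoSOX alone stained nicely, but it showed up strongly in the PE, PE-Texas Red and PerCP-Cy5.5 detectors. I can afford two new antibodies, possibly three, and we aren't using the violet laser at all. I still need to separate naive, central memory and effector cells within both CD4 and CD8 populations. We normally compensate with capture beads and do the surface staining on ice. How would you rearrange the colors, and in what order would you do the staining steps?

I'd buy CD44 BV421 and CD4 BV510, keep CD3 FITC, CD8 APC, CD62L PE-Cy7 and the near-infrared viability dye, and read MitoSOX in the PE detector. Leave PE-Texas Red and PerCP-Cy5.5 empty. Avoid BV570, BV605 and BV650, because oxidized MitoSOX is also excited by violet light and emits in that range.

Hold the third purchase until you've seen how much MitoSOX spreads into PE-Cy7. If CD62L separation suffers in your brightest samples, move it to BV785. Either way, you can gate naive (CD44 low, CD62L high), central memory (both high) and effector or effector memory cells (CD44 high, CD62L low) within CD4 and CD8.

Load MitoSOX first, since uptake needs warm, polarized mitochondria. After brief red cell lysis, incubate about a million cells in warm HBSS with dye for 15 to 20 minutes at 37°C in the dark. Compare 1, 2.5 and 5 µM initially and keep the lowest that separates your controls. Wash in cold PBS, stain with viability dye in protein-free PBS for 15 minutes on ice, then wash, Fc block and add antibodies for 20 minutes on ice. Wash and acquire unfixed, ideally within 30 minutes, keeping the delay similar across groups. Use Brilliant Stain Buffer with the two BV antibodies.

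Beads remain fine for the antibodies, but MitoSOX needs cells for compensation. Use splenocytes stained with MitoSOX alone and given about 5 µM antimycin during loading, with unstained splenocytes as the negative. Use partly heat-killed cells for the viability control. Also include a fully stained antimycin sample, a full panel without MitoSOX, and CD44 and CD62L FMOs on the first run.

Watch for CD62L shedding during the warm step, which makes central memory cells look like effectors. Compare with an aliquot kept on ice, and shorten loading or add an ADAM17 inhibitor such as TAPI-1 if it drops. Finally, compare MitoSOX medians within each subset, since naive and memory cells differ in mitochondrial content.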